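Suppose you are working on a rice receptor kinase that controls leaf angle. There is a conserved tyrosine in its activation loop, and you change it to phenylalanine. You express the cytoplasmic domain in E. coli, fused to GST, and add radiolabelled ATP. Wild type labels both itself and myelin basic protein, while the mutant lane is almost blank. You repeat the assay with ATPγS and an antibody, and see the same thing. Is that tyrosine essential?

Most of us would compare the lanes and say yes, but that assumes GST affects both proteins equally. A mutant can be nearly dead on GST and active on MBP, even though wild type works on either. Switching to ATPγS cannot reveal that, because you kept the construct. Perhaps GST dimerization exaggerates a defect, or perhaps MBP hides one. The evidence is slim, and we don't know which tag to believe.

So, before you make another substitution, make a second fusion. Purify wild type, mutant and a kinase-dead control with both tags, in parallel. Remove the tag from a portion of each, remembering that folding differences may survive cleavage. Measure autophosphorylation and substrate phosphorylation at equal molarity, in the linear range. For each format, subtract the dead control's rate from the other two, then divide mutant by wild type.

If that ratio stays near zero, say "required in vitro." If activity survives throughout, say "tolerated." If formats differ more than independent preparations do, say "construct-dependent." Then ask whether the mutant rescues a null rice plant.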